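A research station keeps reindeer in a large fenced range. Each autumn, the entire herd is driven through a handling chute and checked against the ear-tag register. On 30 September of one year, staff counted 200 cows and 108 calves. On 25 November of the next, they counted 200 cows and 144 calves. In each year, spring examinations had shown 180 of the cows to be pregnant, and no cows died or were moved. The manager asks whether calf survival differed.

Before comparing ratios from different dates, ask how the animals came to be counted. In surveys of free-ranging herds, the calf:cow ratio can increase during autumn, possibly because mothers are late in joining the groups that observers find. Here every animal passes through the chute. Grouping behaviour cannot affect who is counted, so the ordinary calculation applies, and subtracting a slope borrowed from field surveys would introduce error.

Begin with calves per cow. The ratios are 108/200 = 0.54 in the first year and 144/200 = 0.72 in the second.

Next, divide by the spring pregnancy proportion, which is 180/200 = 0.90. Survival from pregnancy to handling is therefore 0.60 and 0.80. The calculation assumes one calf per pregnancy and a stable number of cows. Twins are rare in reindeer, and the records confirm that no cows were lost. Note that the losses include late abortions and stillbirths.

Then attach an uncertainty. Treating calf fates as independent, the standard error of the difference is the square root of (0.60 × 0.40/180 + 0.80 × 0.20/180), or about 0.047. The difference of 0.20 has an approximate 95% interval of 0.20 ± 1.96 × 0.047, which runs from 0.11 to 0.29.

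Last, consider the time at risk. The second crop of calves was counted eight weeks later in the season. In a closed, fully counted herd, calf numbers can only hold steady or fall once calving has ended. At least 144 calves must therefore have been alive on 30 September of the second year, and the comparison is conservative. If staff recorded dates of death, adding back the calves lost during those eight weeks gives the exact figure.

The manager can conclude that survival to the end of September was higher in the second year, by an observed margin of at least 20 percentage points.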